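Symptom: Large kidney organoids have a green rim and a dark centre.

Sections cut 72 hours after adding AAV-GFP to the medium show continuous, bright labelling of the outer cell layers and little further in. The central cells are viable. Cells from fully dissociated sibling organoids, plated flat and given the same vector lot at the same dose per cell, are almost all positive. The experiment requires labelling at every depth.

The likely cause is limited penetration. Suspect the capsid when even exposed renal cells label poorly, as is common with AAV2 or AAV9, and in that case try AAV6 first. Here the plated cells and the rim label well, so this capsid works on the cells it reaches and a serotype screen is unnecessary. Keep the vector and improve access by growing smaller organoids or slicing large ones before exposure. Section again at 72 hours to confirm that the centre is labelled and the tissue remains healthy.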